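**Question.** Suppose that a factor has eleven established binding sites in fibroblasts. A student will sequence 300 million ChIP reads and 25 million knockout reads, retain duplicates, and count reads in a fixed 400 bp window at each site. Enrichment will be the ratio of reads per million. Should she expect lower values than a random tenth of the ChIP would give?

**Model answer.** Windows chosen after seeing the data could inflate enrichment, but these sites are established beforehand. The unequal datasets invite another concern, that rescaling may differ from sampling less. In MACS2, so deep a ChIP can yield about half the peaks of control-sized subsets.

Although its cause is unknown, that loss arises during peak calling, and she calls no peaks. Nothing is capped or thresholded. A random tenth contains, on average, a tenth of each window's reads and a tenth of the total, leaving their ratio unchanged. She should expect the same enrichment, with less sampling noise from the full library. She can use every read, normalise to reads per million, and divide ChIP by knockout.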